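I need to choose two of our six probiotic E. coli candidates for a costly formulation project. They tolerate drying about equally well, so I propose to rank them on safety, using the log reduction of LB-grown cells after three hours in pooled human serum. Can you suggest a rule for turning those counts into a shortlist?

Before ranking anything, also assay all six after 24 hours in M9 with 0.5% glucose and 1 mM thiamine. LB figures could put a resistant strain at the top, since E. coli Nissle 1917 is strongly killed after LB but grows in human serum after M9 glucose. Include Nissle from both media and confirm that reversal.

Score each candidate by the higher of its two ratios of final to starting count. Set aside any survivor as potentially serum resistant, and fill your two places only from strains killed after both media.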